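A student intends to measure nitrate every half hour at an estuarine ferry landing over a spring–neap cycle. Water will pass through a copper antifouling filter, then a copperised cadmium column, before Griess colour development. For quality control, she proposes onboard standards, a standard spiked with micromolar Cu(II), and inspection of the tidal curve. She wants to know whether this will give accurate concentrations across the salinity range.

Each reading comes from reducing nitrate to nitrite, converting that to a dye, and comparing the colour with a standard's. Anything that suppresses colour only in samples is reported as less nitrate.

**Question 1. What should she expect from this intake?**

She should expect low readings. Copper filter assemblies remove from a fifth to most of the signal in the one estuarine system where the field bias is established, and she cannot assume her water is exempt. The shortfall varies and is generally worse in saltier water, so no constant multiplier repairs it.

**Question 2. Why could all three checks pass?**

The onboard standards skip the filter. Cadmium-reduction analysers tolerate Cu(II) spikes up to roughly millimolar levels. The tidal curve keeps its rise and fall even when much of the signal is missing.

Even river water, standard seawater or a blend of the two can read correctly through copper. Real estuarine water reads low, as does artificial seawater containing milligrams per litre of the thiol glutathione. A useful check therefore needs water from the landing itself.

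**Question 3. What should she change, and what if a copper guard must remain?**

She should keep the column, install a 0.45 µm polyethersulfone filter, and see whether regular replacement keeps fouling manageable. A plastic holder and guard are sensible precautions.

To assess a copper guard, she runs newly collected high-water and low-water samples through plastic, copper and then plastic intakes, in triplicate, with realistic standing times. The first plastic result must match an independent, copper-free analysis, or the analyser needs servicing. If copper reads lower by more than replicate scatter, she removes the guard and rechecks nitrate recovery. If all results agree, she keeps it for now and checks field readings against independently analysed samples taken away from the intake. Whatever the guard's result, she replaces the copper filter.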